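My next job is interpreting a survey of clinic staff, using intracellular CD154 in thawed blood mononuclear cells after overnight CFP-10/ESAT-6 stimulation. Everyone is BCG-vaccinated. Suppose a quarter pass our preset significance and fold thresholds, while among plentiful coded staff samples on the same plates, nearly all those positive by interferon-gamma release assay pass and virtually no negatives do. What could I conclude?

BCG cross-reaction is the obvious worry, but the vaccine has neither antigen.

I am leaning on a single activation marker, though, and a high baseline can leave apparent responses in unsensitised people. Overnight CD154 can overcount this way or through something else still unidentified. Labs get mixed results, so its specificity has to be checked locally.

If it were overcounting here, the known negatives would often pass too. They come from the same population, go through the identical protocol, and in this scenario separate cleanly from the positives. That is the very validation the readout needs. I could report that about a quarter of staff show sensitisation by this assay, giving the thresholds and reference results as usual.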